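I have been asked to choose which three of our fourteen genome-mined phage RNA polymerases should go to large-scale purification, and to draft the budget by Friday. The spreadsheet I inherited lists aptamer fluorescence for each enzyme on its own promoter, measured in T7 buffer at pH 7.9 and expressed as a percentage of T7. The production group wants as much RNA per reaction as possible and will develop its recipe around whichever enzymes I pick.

First I need all fourteen rerun at pH 6.5 in 40 mM MES, beside pH 7.5 in HEPES. Such enzymes can peak sharply near 6.5, so this spreadsheet could understate some about two- to sixfold, and I might fund the wrong three. Even pH 7.0 could miss most of the gain. I will dilute the reactions into one neutral dye buffer, subtract blanks, and divide each enzyme's best signal by T7's best. How common acidic optima are is unknown, so the budget waits for that plate.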